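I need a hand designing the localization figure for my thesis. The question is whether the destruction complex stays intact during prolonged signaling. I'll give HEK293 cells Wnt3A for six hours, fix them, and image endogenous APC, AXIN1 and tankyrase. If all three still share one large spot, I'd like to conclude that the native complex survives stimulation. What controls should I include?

Most people would start with antibody specificity controls, but those miss the problem. Adenoviral E1B-55k, resident in HEK293, drives your three proteins and DVL2 into large perinuclear bodies that persist under Wnt3A. Persistence therefore doesn't show they're native, just as position doesn't show they're artificial.

Because labs report different patterns, co-stain your cells for E1B-55k. Expect it in those spots, and expect its knockdown to disperse most of them. Repeat the six-hour treatment after blot-confirmed knockdown and in a line without E1B-55k, and build your figure on what both show.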